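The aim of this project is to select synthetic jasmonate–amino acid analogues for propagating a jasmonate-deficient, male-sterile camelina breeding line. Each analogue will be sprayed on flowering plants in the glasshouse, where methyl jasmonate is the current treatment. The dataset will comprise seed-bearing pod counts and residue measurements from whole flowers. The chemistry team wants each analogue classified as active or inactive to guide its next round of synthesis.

Validity criterion. Negative results will be interpreted only where JA-Ile, matched for formulation, dose, route and timing, restores fertility in repeated runs. In Arabidopsis lacking jasmonate, this natural hormone is nearly ineffective as a spray, and jasmonic acid is unreliable, despite consistent rescue by methyl jasmonate. Benchmarking against the current treatment alone could therefore discard active analogues.

Pilot. Because that evidence is modest and may not extend to camelina, we will first compare 500 µM JA-Ile, 440 µM methyl jasmonate and 0.1% Tween-20 vehicle. At least six plants per arm will be treated daily for two weeks, with methyl jasmonate in its own compartment.

Outcomes. We will tabulate responding plants and pods per plant. Residues will not count as evidence of effective delivery, as they do not measure exposure of developing anthers.

Decisions. If methyl jasmonate fails, we will troubleshoot the run. If JA-Ile fails, unsuccessful analogues will remain unclassified while we explore other application routes. If JA-Ile succeeds, they will be labeled "less active or less well delivered."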